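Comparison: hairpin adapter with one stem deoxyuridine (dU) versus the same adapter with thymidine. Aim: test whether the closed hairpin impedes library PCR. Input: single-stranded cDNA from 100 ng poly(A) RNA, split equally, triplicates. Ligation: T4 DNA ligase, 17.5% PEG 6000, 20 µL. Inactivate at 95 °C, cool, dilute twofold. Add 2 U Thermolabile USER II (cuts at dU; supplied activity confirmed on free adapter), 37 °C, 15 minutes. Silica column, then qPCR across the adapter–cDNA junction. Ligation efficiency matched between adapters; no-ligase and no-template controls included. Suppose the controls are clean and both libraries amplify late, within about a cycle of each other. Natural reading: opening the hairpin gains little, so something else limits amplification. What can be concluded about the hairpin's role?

Similar amplification argues against hairpin inhibition only if the dU hairpins were actually opened and nothing else masked the benefit.

Split input and matched ligation exclude unequal library formation, while clean controls exclude ligation-independent signal. The column should remove PEG and enzymes before qPCR. Heating melts the hairpin, but an intramolecular stem should re-form rapidly on cooling.

PEG, however, remains after its job in ligation is done. Twofold dilution leaves 8.75% PEG 6000 in the USER reaction, together with ligation buffer and denatured ligase. Crowding at this level can alter enzyme activity and, depending on the salts present, promote DNA compaction or aggregation, particularly of longer molecules. Heating the mixture adds a further risk of aggregation. Activity on free adapter shows that the enzyme works, but does not establish cleavage of cDNA-linked adapter in this mixture. The column comes too late to help.

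If cleavage failed, both libraries would enter PCR as closed hairpins. A polymerase that reads dU as thymidine would then give late, nearly equal amplification, however strongly the hairpin inhibited it. The same result would follow if cleavage succeeded and something else were limiting. None of the stated controls separates these explanations, because none measures opening of the ligated product.

The hairpin's role therefore remains undetermined. The comparison should be repeated with column purification before USER treatment, digesting both libraries in the recommended buffer. Opening should be confirmed on a denaturing gel using a defined cDNA-length substrate ligated and processed identically. Only if substantial cleavage still produces no earlier amplification can opening the hairpin be said to gain little.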